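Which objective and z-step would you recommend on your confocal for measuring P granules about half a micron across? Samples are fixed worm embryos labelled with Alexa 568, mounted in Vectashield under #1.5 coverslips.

I'd use a 60x or 63x/1.4 NA plan-apochromat oil objective with a 0.2 µm z-step. Oil is a reasonable match for Vectashield, and you should get roughly 0.25 µm lateral and 0.6 to 0.7 µm axial resolution.

1. Zoom to 70 to 80 nm pixels, with the pinhole at 1 Airy unit. If you plan to deconvolve, use about 50 nm pixels and 0.15 µm steps.
2. Excite at 561 nm and collect around 580 to 650 nm, at 12 or 16 bits with two to four line averages.
3. Set the power and gain on your brightest sample so that nothing saturates, then keep them fixed.
4. Start and finish about 1 µm beyond the granules, and compare embryos at similar depths, since signal fades away from the coverslip.
5. Image 100 nm beads with the same settings to see how much blur the microscope adds.

Your granules will look stretched in z, so report xy width and background-subtracted integrated intensity, as volumes will be inflated.

A 1.3 NA glycerol or silicone objective is a good alternative if the far side of the embryo looks dim or blurred. A 100x of the same NA adds no resolution. If small size differences are the main question, use Airyscan or SIM.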